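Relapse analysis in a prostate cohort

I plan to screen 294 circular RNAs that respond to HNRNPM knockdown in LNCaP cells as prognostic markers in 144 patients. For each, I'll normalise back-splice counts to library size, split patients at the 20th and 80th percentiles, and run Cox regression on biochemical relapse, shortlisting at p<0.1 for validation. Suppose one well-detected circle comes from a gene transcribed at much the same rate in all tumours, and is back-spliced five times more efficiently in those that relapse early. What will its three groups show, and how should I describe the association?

Your cut-offs will give roughly 29 low, 86 middle and 29 high patients. Counts normalised to library size reflect how much circle is present, which depends on transcription, back-splicing efficiency and decay.

Could the circle simply be reporting expression of its parent gene? That would require parent transcription to vary with relapse, and here it is much the same in every tumour. The fivefold difference arises at back-splicing, so, with similar turnover, early-relapsing tumours will contain roughly five times as much circle. For a well-detected circle, that should comfortably exceed counting noise.

Early relapsers will therefore collect at the top of the ranking. The position of the middle group depends on how common they are. If they make up well over a fifth of the cohort, many will spill into it and its risk will be intermediate. If they make up a fifth or less, the middle and low curves may look alike. The hazard ratio need not be five, because it measures the difference in relapse rates.

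Expect the high group to relapse soonest and the low group to be depleted of early relapses, with a high-versus-low hazard ratio above one that should pass p<0.1 given a reasonable number of events. Shortlist it for validation and describe it this way: higher abundance of this circular RNA is associated with earlier biochemical relapse, reflecting more efficient back-splicing at similar parent-gene transcription.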